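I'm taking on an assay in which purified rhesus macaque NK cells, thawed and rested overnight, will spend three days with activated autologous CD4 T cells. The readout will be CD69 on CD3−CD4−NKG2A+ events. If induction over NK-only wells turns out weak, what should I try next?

I'd be borrowing a cell definition from blood, and markers that separate lineages in one setting can overlap in another. In wounded zebrafish tails, some neutrophils carry the macrophage reporter and get counted as macrophages.

My equivalent would be NK cells counted as T cells and dropped. They would probably be those stimulated by contact, making a good response look feeble.

Human NK cells can acquire CD3 from activated T cells and become CD4-dim. I can only suspect it in macaques, so I'll test it. I'll label the purified NK cells before mixing, trying 5 µM CFSE for 10–15 minutes, and gate on live, dyed singlets. Then I'll measure how many the old gate rejects, and compare CD69 in rejected and retained cells.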